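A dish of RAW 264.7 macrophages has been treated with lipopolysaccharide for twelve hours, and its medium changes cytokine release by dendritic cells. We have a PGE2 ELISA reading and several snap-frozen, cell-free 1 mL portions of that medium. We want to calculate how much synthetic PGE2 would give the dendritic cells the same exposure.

Let P be the true PGE2 concentration. If the antibody recognizes other cyclooxygenase products at concentrations Xᵢ with relative responses cᵢ, its reading is roughly

E = P + ΣcᵢXᵢ.

Dilution scales both terms, cyclooxygenase inhibition suppresses both, and a PGE2 spike simply adds to P. None of these checks isolates the excess.

We therefore separate the molecules by liquid chromatography and detect them by tandem mass spectrometry. PGD2 shares PGE2's transition, so authentic standards must confirm separate peaks, or we again measure a sum.

Extraction recovers an unknown fraction f from volume V. Add a mass D of PGE2-d4 beforehand, say 2 ng per 1 mL portion, and it suffers the same loss. The PGE2/PGE2-d4 area ratio becomes

R = k(fPV)/(fD) = kPV/D,

where k comes from standards run alongside. Hence P = RD/(kV) in ng/mL, and the dose is 2.84P nM.

Cross-reactivity remains a probable explanation, and only some laboratories see an excess. Calculate E/P on paired portions to test your system, remembering that another treatment can change every Xᵢ.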